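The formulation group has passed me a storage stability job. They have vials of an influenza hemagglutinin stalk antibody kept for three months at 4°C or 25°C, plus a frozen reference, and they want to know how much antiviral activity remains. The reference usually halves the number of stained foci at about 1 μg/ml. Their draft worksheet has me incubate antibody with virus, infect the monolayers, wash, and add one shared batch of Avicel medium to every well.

A multicellular focus forms only if virus both enters a cell and spreads to its neighbors. A stalk antibody can interrupt the second stage, probably by binding newly made hemagglutinin on infected cells, and this can account for most of its measured potency. The shared overlay contains no antibody, so the draft would miss that activity and could make even the reference look around ten times weaker. Each dilution needs its own overlay.

1. I will infect confluent MDCK-SIAT1 cells in 24-well plates for one hour at 37°C, using enough virus for 30 to 60 foci per well.
2. For each vial, I will prepare eight threefold dilutions in 0.5% Avicel, from 50 to about 0.023 μg/ml. These must be the concentrations in the finished overlay. They replace the inoculum and stay on, while control wells get Avicel medium alone.
3. After 18 hours, I will fix the cells and stain nucleoprotein.
4. I will score groups of at least five infected cells. I am setting that rule now, because counting lone cells would hide blocked spread.
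5. I will calculate inhibition as 100 × (1 − treated foci / untreated foci) and fit it against log concentration. Relative potency is the reference EC50 divided by the stored sample's EC50.

This leaves out preincubation, a shortcut with little evidence across antibodies or cell lines. I will therefore first test the reference in triplicate with antibody present throughout, only in the overlay, or only until the wash. That last series should reach about 100 μg/ml. If the overlay-only EC50 divided by the continuous value is one within replicate scatter, I can omit preincubation. Otherwise I will keep both exposures. A large ratio for the washed wells would confirm that the draft misses most of the activity. My stability report will state the timing and the five-cell rule.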